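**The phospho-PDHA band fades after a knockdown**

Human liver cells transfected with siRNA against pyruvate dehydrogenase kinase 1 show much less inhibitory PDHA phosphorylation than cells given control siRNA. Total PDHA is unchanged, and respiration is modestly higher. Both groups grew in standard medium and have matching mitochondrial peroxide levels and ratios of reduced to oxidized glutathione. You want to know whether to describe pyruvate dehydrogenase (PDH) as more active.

Phosphorylation is a useful guide to PDH activity as long as redox state stays the same. It can mislead when a treatment raises oxidants, because three cysteines on the DLAT subunit become reversibly oxidized and can inhibit the complex even as phosphate is lost. Glutamine-driven respiration can then add to the false impression. That pattern has not appeared in every laboratory, so test it with an activity assay if you later add an oxidant.

Here, the peroxide and glutathione readings match between groups. The fading band is the expected result of removing a kinase, and the ordinary interpretation applies.

Confirm that the kinase was depleted. Quantify the phosphorylated and total PDHA bands within the linear range, take their ratio, and compare it with control siRNA over independent transfections. If the decrease repeats, report that the knockdown reduced inhibitory phosphorylation, in keeping with greater PDH activity, and present respiration as supporting evidence. There is no fault to fix and no reason to investigate DLAT oxidation in these samples.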